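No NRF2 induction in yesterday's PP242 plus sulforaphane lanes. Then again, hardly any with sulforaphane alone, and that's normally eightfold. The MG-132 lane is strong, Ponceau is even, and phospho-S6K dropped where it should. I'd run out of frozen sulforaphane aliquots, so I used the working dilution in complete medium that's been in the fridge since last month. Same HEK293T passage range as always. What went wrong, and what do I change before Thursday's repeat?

Your sulforaphane has almost certainly gone off. Isothiocyanates react with amines and thiols in medium and serum, so little would survive weeks in the fridge. The strong MG-132 lane shows that the cells make NRF2 and you can detect it, and phospho-S6K shows that PP242 worked. Without the sulforaphane response, though, this blot can't tell you whether PP242 affects induction.

Order fresh sulforaphane today. Make a 10 to 20 mM stock in anhydrous DMSO, freeze single-use aliquots at -80 °C, and dilute into medium just before dosing. Prepare one sulforaphane mix and split it for the wells with and without PP242, matching DMSO throughout. Keep your usual dose, timing and controls.

If you're testing mTOR's role, add 250 nM Torin1 with and without sulforaphane. PP242 may block NRF2 induction in HEK293T independently of mTOR, though this may not hold in every lab. Suspect an off-target effect if only PP242 blocks it at matched suppression of phospho-S6K and phospho-4E-BP1.

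If the sulforaphane arrives in time, run a quick pilot with vehicle, old dilution, fresh sulforaphane at 5 to 10 µM and MG-132 for about four hours. Induction with only the fresh sulforaphane settles it. If it won't arrive by Thursday, freshly prepared tBHQ at around 50 µM lets you test PP242 against another KEAP1-directed inducer.

Should fresh compound also fail, look at the vehicle lane. Raised basal NRF2 from stressed cells can flatten the fold change, in which case test for mycoplasma and thaw a new vial.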